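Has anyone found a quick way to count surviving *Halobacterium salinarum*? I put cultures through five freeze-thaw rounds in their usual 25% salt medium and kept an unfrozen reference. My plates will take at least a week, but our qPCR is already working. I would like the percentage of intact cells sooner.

Most people would add propidium monoazide straight to the medium, but that much salt leaves dead DNA amplifiable. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, which live cells tolerate, and loosen their S-layer with 5 mM EDTA. Once they round up, dye half, illuminate, and amplify about 580 bp.

You need both changes: killed cells should shift over 10 cycles, against around 6 without EDTA or 3 with short products. Your percentage is 100 × 2^−(sample shift − reference shift). Only one strain backs this, so check microscopically that thawed survivors tolerate EDTA.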